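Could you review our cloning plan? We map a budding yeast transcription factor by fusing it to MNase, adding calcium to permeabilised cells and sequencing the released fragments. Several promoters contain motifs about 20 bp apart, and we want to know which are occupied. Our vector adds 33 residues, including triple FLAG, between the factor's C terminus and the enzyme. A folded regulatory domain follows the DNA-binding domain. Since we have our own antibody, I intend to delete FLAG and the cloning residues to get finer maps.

Leave those residues in, because they supply reach. The enzyme is anchored at your factor's terminus, which the regulatory domain may hold well away from DNA. Deleting them could eliminate cleavage, and even tolerated deletions may leave the pattern unchanged.

1. Build the fusion with the full linker and mature MNase, residues 83–231. For different cut positions, also tag the N terminus.
2. Check for calcium-dependent digestion before making further strains. An abundant factor should smear genomic DNA by about 2.5 minutes, while free nuclear MNase barely does.
3. Collect samples between 10 and 60 seconds, and select the best signal over background at known sites.
4. Scale per-base fragment-end counts by genome size divided by mapped fragments. Subtract free MNase counts scaled identically.
5. Average over strong, isolated motifs in one orientation. Interpret your pairs against that profile, and mutate each motif separately.

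Few factors support this advice, and 33 residues is only a working default. If you try the deletion, run the original beside it.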